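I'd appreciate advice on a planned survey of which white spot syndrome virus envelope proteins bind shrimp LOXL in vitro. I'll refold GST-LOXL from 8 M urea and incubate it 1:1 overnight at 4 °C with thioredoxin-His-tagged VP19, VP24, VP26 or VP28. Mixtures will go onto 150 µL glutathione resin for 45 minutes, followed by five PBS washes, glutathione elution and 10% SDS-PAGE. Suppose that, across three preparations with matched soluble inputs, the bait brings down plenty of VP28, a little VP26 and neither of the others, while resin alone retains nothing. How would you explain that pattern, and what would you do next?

I'd first ask what the four preys tell me about each other. They share the thioredoxin-His tag and have matched soluble inputs, so binding through that tag should bring down all four. The empty resin lanes also argue against prey simply precipitating overnight or sticking to beads.

That leaves me wondering which part of the bait is responsible, since resin alone doesn't test GST. To explain the result, GST would have to hold plenty of VP28 through five washes while ignoring VP19 and VP24. It is usually a fairly inert partner, so I think that is unlikely for the strong band, although modest background could account for the faint VP26.

My larger concern is refolding. LOXL is cysteine-rich, and capture on glutathione shows only that the GST portion has folded. Misfolded LOXL could offer sticky surfaces to envelope proteins, especially if their hydrophobic segments remain. However, indiscriminate stickiness should probably recover some VP19 and VP24 too. Reproducible selectivity across three preparations weighs against it, though it doesn't establish that native LOXL behaves the same way.

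I'd therefore read the pattern as preferential binding of VP28 to recombinant LOXL in vitro, with VP26 a weaker, provisional partner and no detectable binding of the other two. Band intensity reflects survival through washing and prey oligomerisation as well as affinity, so I wouldn't convert it into an affinity ratio or infer a role in infection.

Next I'd run equimolar GST through the same refolding and pull-down, alongside bait-only and thioredoxin-His-only lanes, and confirm the prey bands by anti-His blot so that bait fragments aren't mistaken for them. I'd then use monodisperse, size-exclusion-purified bait, ideally expressed in insect cells, for a reciprocal pull-down and a titration by SPR or BLI. I expect VP28 to hold up and am less confident about VP26.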